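A yeast biologist would naturally assume that a working phosphate transporter will rescue cells that lack their own. Yet a weak one can yield no growth, probably because it must meet the cells' entire need before anything shows. Supplying a little organic phosphorus can reveal its contribution. In general, when a test demands an achievement beyond the one being studied, some real activity goes unrecorded.

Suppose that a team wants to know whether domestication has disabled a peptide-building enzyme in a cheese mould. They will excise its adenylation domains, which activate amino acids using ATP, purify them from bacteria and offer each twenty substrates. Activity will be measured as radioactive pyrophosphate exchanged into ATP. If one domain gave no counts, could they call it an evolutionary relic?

This test also asks for a second achievement. The yeast's transporter must sustain growth, and the mould's domain must undo its own reaction, since that is how radioactivity enters ATP. Functional domains can fail to register, probably because they run almost exclusively forwards. The evidence is too thin to say how commonly, but the team could announce a loss of function that never occurred.

For the yeast, it helps to ease the demand. Here the remedy is to remove it. Before doubting the protein or the substrate list, the team should repeat the full panel with 150 mM hydroxylamine for 16 hours at 30 °C. This captures the forward product as a compound that turns coloured with iron. They should confirm a hit by weighing the protein after it loads its carrier domain, supplying only about two molecules of amino acid and ATP per protein. With more, some domains attach several residues and conceal the expected gain of one.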